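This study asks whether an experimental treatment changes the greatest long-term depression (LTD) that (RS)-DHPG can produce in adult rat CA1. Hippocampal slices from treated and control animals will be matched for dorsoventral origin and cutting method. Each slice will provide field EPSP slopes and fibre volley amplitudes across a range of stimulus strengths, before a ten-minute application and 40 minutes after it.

The primary endpoint will be the fitted plateau of a concentration-response curve. LTD at the customary 100 µM is only about half-maximal, so a difference there could reflect either sensitivity or capacity.

Each slice will receive one of vehicle, 10, 30, 100, 300 or 1,000 µM. Dorsal tissue, expected to level off around 1 mM, will also be tested at 3 mM.

LTD will be the percentage reduction in the gradient relating EPSP slope to volley amplitude. Each group will be fitted with LTD = maximum × C^h / (EC50^h + C^h), where C denotes concentration and h is unconstrained. Separate extra sum-of-squares F tests will compare maxima and EC50 values.

The anticipated EC50 values, near 120 µM dorsally and 70 µM ventrally, are provisional and will not be fixed. A maximum will be reported only where the two highest concentrations give similar LTD and its confidence interval is narrow. Because millimolar selectivity is unverified, interpretation will also require stable volleys and prevention of LTD by combined mGlu1 and mGlu5 antagonists.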